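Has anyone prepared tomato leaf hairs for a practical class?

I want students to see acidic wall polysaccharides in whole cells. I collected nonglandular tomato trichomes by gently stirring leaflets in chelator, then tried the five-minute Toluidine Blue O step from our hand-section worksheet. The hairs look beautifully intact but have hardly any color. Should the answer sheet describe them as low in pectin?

Try a much longer stain before writing that. In Arabidopsis, stirred trichomes need roughly an hour, while vortexed ones take five minutes, probably because intact walls slow the dye's entry. Your hairs could likewise be pale despite containing pectin.

That timing is not established for tomato, so find your own. Combine 20 µL of hairs in phosphate-buffered saline with 20 µL of 0.02% (w/v) dye per tube. Incubate in darkness for 5, 30, 60 and 120 minutes, and give the class a time at which the share of pinkish purple hairs has stopped climbing.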